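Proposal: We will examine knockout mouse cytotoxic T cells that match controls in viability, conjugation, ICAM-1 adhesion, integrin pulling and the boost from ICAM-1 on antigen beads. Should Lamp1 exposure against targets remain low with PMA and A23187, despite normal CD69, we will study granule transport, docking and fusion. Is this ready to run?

Review: Sick cells would be the usual objection, but viability matches the controls.

The plan does infer a broken step from a signal with several prerequisites. That misleads when a different prerequisite fails, making sound machinery look inactive. Here the candidate would be integrin contact, which the drugs do not replace and robust secretion can require. Reports on that dependence are mixed, so it needs checking in each system. These cells have had the relevant checks, since they attach, pull and respond to ICAM-1 normally.

Failed contact therefore cannot explain the proposed result. Go ahead with 10 ng/mL PMA and 1 µM A23187, read both markers at 90 minutes, and pursue the granule machinery if Lamp1 stays low.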